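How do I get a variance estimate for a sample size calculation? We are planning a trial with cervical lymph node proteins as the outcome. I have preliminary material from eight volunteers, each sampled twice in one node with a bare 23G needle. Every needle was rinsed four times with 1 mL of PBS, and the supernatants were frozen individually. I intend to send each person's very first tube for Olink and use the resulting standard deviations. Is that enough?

Change the tube before calculating anything. Send the first rinse of the second pass, even if it was pink, and do not pool it with the weaker later rinses.

A few microliters in 1 mL leaves many proteins near the detection limit. First passes tend to recover less and vary more, so your standard deviation could largely reflect sampling. For 80% power at two-sided 5% significance, you need about 16 × (SD/difference)² people per arm. Doubling the SD therefore quadruples your trial.

To check blood carryover, recall some volunteers, fill an identical needle with finger-prick blood, and flush it with 1 mL of PBS. Spin and freeze it as you did the aspirates. With a single detection rule, list the proteins found in each aspirate but not its control. Expect a substantial list even from reddish samples.

Support for the second pass is limited, and the size of its advantage is uncertain. If affordable, run both first rinses and compare list length, overall abundance, and correlation between donors. Then take your SD from the tube the trial will use.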